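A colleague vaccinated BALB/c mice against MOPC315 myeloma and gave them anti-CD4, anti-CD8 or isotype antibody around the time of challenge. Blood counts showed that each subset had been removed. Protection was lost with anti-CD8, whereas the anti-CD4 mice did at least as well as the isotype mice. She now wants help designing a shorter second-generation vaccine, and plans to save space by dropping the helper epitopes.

The tumor is MOPC315, which reportedly expresses CD4 despite its plasma cell origin. Anti-CD4 may therefore have suppressed the myeloma while removing useful helpers, with one effect hiding the other. Blood counts and isotype controls cannot exclude this. The evidence for direct action is thin, and loss of regulatory T cells could also explain good tumor control, so she should check before cutting any epitopes.

First, she should stain her challenge stock with the depleting clone, including Fc block, a viability dye, an isotype control and splenocytes as a positive control. She should repeat this on tumors from untreated mice, gating out host lymphocytes. Comparing anti-CD4 with isotype in unvaccinated mice will reveal any effect independent of the vaccine.

If the myeloma is positive, she can knock out its CD4 and repeat the depletion, after confirming that the edited line still grows, is still controlled by vaccination and no longer responds directly to the antibody. Meanwhile, the role of CD4 cells is undetermined, and this experiment gives no grounds for dropping helper epitopes.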